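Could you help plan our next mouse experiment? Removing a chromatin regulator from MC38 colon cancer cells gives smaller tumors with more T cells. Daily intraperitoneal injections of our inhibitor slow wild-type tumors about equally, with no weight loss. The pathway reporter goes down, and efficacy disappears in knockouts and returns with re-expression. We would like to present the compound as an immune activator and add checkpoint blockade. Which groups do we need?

Hold the combination until you know what the compound does to immunity. Unlike your edit, it reaches the host's immune system, and none of your controls would reveal suppression there. Acriflavine, for instance, can mimic Ago2 deletion on calipers while lowering infiltration and needing no adaptive immunity. That pattern has limited support and varies among labs, so test it in MC38.

First look up whether your compound harms dividing cells. Then set up vehicle, drug, wild-type and knockout groups in both normal and Rag2-deficient hosts. Divide each intervention's mean volume by its control's, and test the intervention-by-host interaction using log volumes. A ratio that returns toward 1 without T and B cells indicates dependence on them. An equally low ratio indicates independence.

Reserve animals for CD45+ and subset counts per milligram near day five and afterward. Follow any decline into blood, spleen and dosed knockout tumors.

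Add checkpoint blockade if both host dependence and the direction of infiltration agree with deletion. If either differs, keep the immune claim genetic and try another inhibitor.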